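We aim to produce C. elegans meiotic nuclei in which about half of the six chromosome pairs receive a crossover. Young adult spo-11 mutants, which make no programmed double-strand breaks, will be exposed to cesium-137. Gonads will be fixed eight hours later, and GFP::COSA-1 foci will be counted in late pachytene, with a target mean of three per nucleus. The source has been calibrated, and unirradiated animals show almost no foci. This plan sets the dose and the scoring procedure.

COSA-1 foci arise where breaks are selected to become crossovers. In this strain, radiation supplies essentially all the breaks, and a chromosome pair receiving at least one usually develops a single focus. The count therefore rises with dose and levels off near six.

The standard yield of 2 to 2.3 breaks per nucleus per Gy misleads when the target is RAD-51 foci one hour after exposure. Wild-type mid-pachytene nuclei gain only about 0.7 of those per Gy, although results vary among laboratories and need a local check. Our endpoint is a crossover marker at low dose, the kind of measurement from which the standard yield was inferred. We will therefore use that yield as usual.

1. We will treat breaks as randomly distributed among six pairs. For dose D and yield y, the expected count is 6 × (1 − exp(−yD / 6)).
2. Setting the count to three gives D = 6 × ln(2) / y, or 1.8 to 2.1 Gy. We will use 2 Gy and calculate the exposure time from the source's current dose rate.
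3. We will irradiate synchronized young adults in two independent batches, each with an unirradiated control, and fix all groups at eight hours.
4. We will collect three-dimensional stacks through late pachytene and count foci on coded images. Incompletely imaged and apoptotic nuclei will be excluded.
5. We will calculate a mean for each gonad, then report the overall mean with its confidence interval and the distribution of counts from zero to six. Controls will be reported alongside.
6. We will check that both batches lie near the target before collecting the remaining material at the same dose.

Results will be described as crossover-designated sites per nucleus. No upward dose correction will be made, since it would push nuclei toward six foci and overshoot the intended partial rescue.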